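Under about one percent of TSC protein complexes are thought to carry the kinase Akt. Even if that pool loses half of one subunit, a pulldown of all the complexes looks unchanged. The change appears when Akt itself is used as bait.

Drug nanocrystal suspensions can mislead too. Their mean size holds steady while sparse needles grow, probably at the expense of the finest particles, and microscopy is needed to catch them. The mechanisms differ, but both readings describe a mixture as though it were uniform.

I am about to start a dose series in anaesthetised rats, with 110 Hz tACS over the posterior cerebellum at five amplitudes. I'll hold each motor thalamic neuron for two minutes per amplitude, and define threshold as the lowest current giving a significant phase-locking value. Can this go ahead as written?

My mixture is the spike train, collapsed into one mean vector. Whatever its subgroups do differently will be muted in that mean. The vector corresponds to the bulk blot or mean size, and clusters of spike phases to the hidden populations. Mine needn't be rare to vanish, though, because they can point in opposite directions. I would overestimate thresholds or never find them, and enriching for a minority is no cure.

At effective frequencies such as mine, cerebellar stimulation commonly gives thalamic cells two firing peaks separated by half a cycle. Even a 2:1 split cuts the ordinary score to a third. So I'll inspect the histograms and add |mean(exp(2iθ))|, the same score with each phase θ doubled, at every amplitude and any further frequency. Threshold will be the lowest current at which the larger score clears 4.2/√N for N spikes, and I'll check that the conclusions survive a different cutoff.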